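Does a stress transcript in a sequencing sample prove that the tissue was stressed? It does not, because cells make such RNA while being separated, even during cold digestion. Whenever living material is processed before measurement, the result may describe its response to processing.

**Exercise**

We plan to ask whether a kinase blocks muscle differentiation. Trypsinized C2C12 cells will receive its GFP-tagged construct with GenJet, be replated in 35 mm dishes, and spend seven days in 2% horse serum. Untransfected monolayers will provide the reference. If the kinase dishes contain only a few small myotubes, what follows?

**Solution**

Only one group is roughly handled before testing, and handling alone can redirect what cells do. Transfection in suspension matches the digestion, and poor fusion matches the misleading transcripts. The design exaggerates inhibition, so nothing yet follows about the kinase.

GenJet's suspension method itself impairs C2C12 differentiation and gives little expression, probably by stressing the cells. Transfect attached, roughly 95% confluent myoblasts instead, alongside a GFP-only control. Form complexes from 2 µg DNA and 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes, and add them to cells under another 200 µL. Incubate for 20 minutes at 37°C, supply 2 mL growth medium, and begin differentiating both groups 3.5 hours afterwards.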